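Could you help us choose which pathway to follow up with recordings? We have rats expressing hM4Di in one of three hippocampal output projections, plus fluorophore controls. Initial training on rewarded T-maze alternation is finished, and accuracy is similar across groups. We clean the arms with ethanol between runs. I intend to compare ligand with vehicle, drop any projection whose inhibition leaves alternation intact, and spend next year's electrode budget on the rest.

Screening on a cleaned, stationary maze is customary, but it could make you discard a pathway that matters. Ethanol leaves scratches, joints, and textures that a partly inhibited rat can use to compensate. Make those cues unreliable before choosing.

1. Use a rotatable, symmetrical cross maze, always blocking north and starting from south.
2. Between sample and choice, remove the rat and turn the maze 90° or 180°, varying angle and direction unpredictably. Reward the room location opposite the sample.
3. Give at least four drug-free sessions of this, confirming that controls score well above 50%.
4. Test every group with ligand and vehicle on stationary and rotated versions. Counterbalance order, and match handling and delay.
5. Estimate the virus-by-drug interaction for each version. Test the three-way interaction with task before saying the versions differ.

Keep any projection with a deficit in either version. Lower a projection's priority only if Bayes factors favor no effect with rotation too. Evidence for the added sensitivity is limited, and directional cues remain available, so even that result cannot prove a pathway irrelevant.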